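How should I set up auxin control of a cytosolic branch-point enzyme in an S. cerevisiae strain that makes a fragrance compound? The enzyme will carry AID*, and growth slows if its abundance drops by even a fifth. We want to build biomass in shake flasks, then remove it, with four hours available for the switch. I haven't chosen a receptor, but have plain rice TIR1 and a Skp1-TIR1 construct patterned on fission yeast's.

You need a switch that does very little while off, and it is tempting to rank the candidates by how powerful they are in another organism. But rankings may not carry across species, and activity before induction has to be considered separately from speed afterwards.

Because tethering Skp1 should aid ligase assembly and improves fission yeast depletion, you might assume that the fusion is aggressive and leaky, and take plain TIR1 as the gentle option. That could push your enzyme below its limit during growth, costing biomass that you would probably blame on the product pathway.

Budding yeast shows the opposite ranking, and the reason hasn't been established. Plain TIR1 acts faster but removes about 30% of a reporter without auxin. Skp1-TIR1 removes little or none, and takes about three hours to deplete a cytosolic reporter almost fully. You have the time, so use the fusion, with a medium-strength promoter.

Those figures are only a guide for an enzyme. Tag a terminus that it doesn't need, then compare uninduced abundance and growth in untagged cells, tagged cells without receptor, and the complete strain. The tag alone can lower abundance, and the fusion won't prevent that. If the baseline holds, add 1 mM NAA and follow the enzyme for four hours to confirm the switch.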